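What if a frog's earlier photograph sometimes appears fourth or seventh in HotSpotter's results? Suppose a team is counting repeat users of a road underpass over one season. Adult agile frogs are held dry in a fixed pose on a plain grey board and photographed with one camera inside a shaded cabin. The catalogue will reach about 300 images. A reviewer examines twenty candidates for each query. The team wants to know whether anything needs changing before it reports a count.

**Diagnosis.** This is ordinary behaviour for dry-held agile frogs, whose true match falls short of first place in something like 5–20% of searches. It causes an undercount of repeat users when a team looks only at the leading suggestion and registers a new animal whenever that is wrong. For such a team, holding the frogs underwater is worthwhile because it makes the leading suggestion right for almost every recapture.

This team's reviewer examines twenty candidates. About 95% of true matches from careful dry photography lie in the top ten alone, and a match in fourth or seventh place counts just as fully as one in first. Moving it up the screen would leave the identification unchanged.

**Action.**

1. Continue with the grey board, shade and fixed pose. Consistent posture keeps the leg markings comparable from one crossing to the next.
2. Prepare the pictures consistently. One option is to correct exposure for skin tone, give them a common orientation and select the entire body with the legs.
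3. Run each query and compare back and leg markings across the twenty candidates, as already arranged.
4. Give a confirmed match its existing identity, regardless of position. Create a new identity when none of the candidates agrees.
5. If the report needs an error figure, search verified recaptures against a catalogue of about 300 images containing one correct partner apiece. Divide the number of partners ranked worse than k by the number of pairs searched, and multiply by 100. Tabulate this for k = 1, 10 and 20, and quote the last as the rate that applies to this workflow.
6. Count the individuals recorded on more than one occasion.

**Resolution.** The occasional fourth or seventh place needs no repair. Carry on holding the frogs dry, and report the repeat users from the reviewed matches.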